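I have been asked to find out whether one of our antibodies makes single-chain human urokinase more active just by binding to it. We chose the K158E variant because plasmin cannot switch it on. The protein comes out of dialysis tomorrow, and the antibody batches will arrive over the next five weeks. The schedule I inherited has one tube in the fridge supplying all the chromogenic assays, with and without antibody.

My baseline has to last five weeks, and plasmin resistance won't guarantee that. Urokinase itself appears to cut after Glu158, even at 4 °C, so I could mistake accumulated two-chain enzyme for zymogen activity. Tomorrow I'll put the stock in PBS with 10 mM benzamidine. Since that also suppresses my assay, each session will begin with size exclusion of one aliquot into inhibitor-free buffer. I'll measure immediately and discard the remainder. Evidence for the cleavage is slim and long-term protection is unproven, so I'll compare each antibody-free rate with tomorrow's.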